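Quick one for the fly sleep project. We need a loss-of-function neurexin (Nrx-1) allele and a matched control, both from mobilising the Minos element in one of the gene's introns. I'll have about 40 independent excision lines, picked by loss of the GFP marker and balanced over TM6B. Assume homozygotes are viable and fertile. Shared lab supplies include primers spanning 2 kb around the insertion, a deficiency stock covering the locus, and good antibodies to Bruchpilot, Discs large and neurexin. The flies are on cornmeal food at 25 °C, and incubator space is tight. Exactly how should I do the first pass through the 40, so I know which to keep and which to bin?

Losing GFP tells you that the marker has gone, but says little about neurexin. Minos usually excises precisely or leaves a tiny footprint, and flanking deletions are uncommon in a repair-proficient background. Since yours sits in an intron, even a deletion may be spliced out harmlessly. Controls should therefore be plentiful, while a useful mutant may be absent from all 40.

The usual first pass would be PCR across the insertion, but consider what you would bin on that basis. A shortened product could be a harmless intronic deletion. A missing product could be the large deletion you want, retained transposon or a failed reaction. A normal product shows only that those 2 kb are roughly intact. Those primers are useful for confirming a control, but they cannot tell you which flies lack the protein.

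You have a good neurexin antibody and viable homozygotes, so you can ask that directly. Adult heads are rich in neurexin, and 40 samples fit on about four gels. The balancer would supply normal protein and hide a null, so you need to choose non-Tubby pupae and confirm that the adults lack Humeral. Discs large will serve for loading, as you are looking for a near-complete loss.

Crossing everything to the deficiency would add a generation and 40 vials without improving that readout. Bruchpilot staining and sleep assays are slower and less direct, and sleep is sensitive enough to genetic background to mislead you at this stage.

Blot ten homozygous heads per line for neurexin and Discs large, with parental and wild-type lanes on each gel. Keep lines with absent, strongly reduced or truncated neurexin. Keep three with wild-type levels, sequencing their 2 kb products to choose a clean control, and bin the rest once the blots and sequences are read. I am confident you will get a control, but there is a substantial risk of no mutant.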